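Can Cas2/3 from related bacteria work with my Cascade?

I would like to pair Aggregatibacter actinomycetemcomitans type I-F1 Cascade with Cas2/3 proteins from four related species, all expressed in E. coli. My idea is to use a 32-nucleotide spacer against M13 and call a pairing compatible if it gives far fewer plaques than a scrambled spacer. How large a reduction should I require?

The detail that matters is that you are pointing this particular Cascade at M13. It suppresses M13 plaques without any Cas2/3, so all four pairings could pass even if none of the foreign proteins works. A scrambled spacer will not warn you, because it eliminates binding as well as degradation.

Use transformation with a multicopy target plasmid, where efficient interference needs the complete system.

1. Make six BL21-AI strains with identical Cascade and crRNA constructs. Give four of them the foreign Cas2/3 genes, one the native wild-type gene, and one the empty vector. Choose expression plasmids that can coexist with pUC19 and use different selection markers.

2. Prepare pUC19 carrying the matching target with a functional PAM, along with a non-target pUC19.

3. Induce all strains alike, for example with 0.1 mM IPTG and 0.2% arabinose. Transform three independent cultures of each with known amounts of the two plasmids separately.

4. For each culture, divide non-target colonies per microgram by target colonies per microgram. This is its interference.

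5. Look at the controls first. Expect marked partial interference in the empty-vector strain, because Cascade alone affects plasmids too. The distance from there to native Cas2/3 is your measuring range, and it must be clearly wider than the replicate scatter.

6. Express each pairing within that range. A convenient score is log(pairing/empty vector) divided by log(native/empty vector), using the interference values.

Don't replace the empty-vector strain with a target mismatched at positions 27–32 from the PAM. Those mismatches stop cleavage and preserve binding affinity in vitro, but they also shorten the R-loop. They may therefore understate what binding does in cells and flatter your foreign proteins.

Call a pairing compatible when its interference clearly exceeds the empty-vector strain's, and report any that sits at that baseline as showing no detectable Cas2/3 contribution.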